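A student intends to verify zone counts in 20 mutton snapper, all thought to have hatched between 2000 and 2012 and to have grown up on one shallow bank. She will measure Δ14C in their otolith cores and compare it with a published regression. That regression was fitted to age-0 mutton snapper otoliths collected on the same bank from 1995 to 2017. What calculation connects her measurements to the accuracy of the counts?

Otolith carbonate retains the radiocarbon signal present when it formed. Let the bank's juveniles record C = A − kt, with k the yearly decline. A core's formation date is then (A − C)/k.

If a reference stands higher by an amount D, it returns (A + D − C)/k, and the fish appears D/k years too young. That risk arises when the reference represents other water or other material, such as a distant coral, and it calls for measuring D with local known-age samples.

This regression already consists of such samples. It shares the cores' species, nursery and years, so there is no borrowed baseline to correct.

The counts can therefore be tested directly. Each predicts a core date equal to capture year − zone count + fractional spawning time + half the years in the core. Subtract the regression's value at that date from the measured Δ14C, square the difference and sum over all 20 fish. Repeat after adding and subtracting one, two and three years of age. The counts are supported if the unshifted sum is smallest, though an almost equal neighbour would not exclude a year's bias.

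She should proceed with the published regression, without further calibration samples.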